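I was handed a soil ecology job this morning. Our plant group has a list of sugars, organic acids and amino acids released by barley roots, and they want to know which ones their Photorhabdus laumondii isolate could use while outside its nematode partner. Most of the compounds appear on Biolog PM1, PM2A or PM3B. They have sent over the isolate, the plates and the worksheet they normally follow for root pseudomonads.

Above all, I need to swap the worksheet's IF-0a for ammonium-free M9. IF-0a has been reported to hold back both growth and respiration in Photorhabdus, so I could end up blaming barley compounds for blanks caused by the fluid. Adding more food would leave that cause in place. The pseudomonads can keep their usual protocol.

My sterile base will be 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, plus Dye Mix A at 1×. I can skip vitamins at 28°C.

I need two versions. The strains people have tested could not use inorganic nitrogen, so my carbon plates get 0.05% w/v Casamino Acids. My nitrogen plates get only 20 mM D-mannose, leaving each well to provide the nitrogen.

This advice comes from very few strains, and I don't know how strongly ours is affected. I'll first put equal cells and dye into M9 and IF-0a, with both supplements in each. If IF-0a is paler, the fluid is implicated. I'll also titrate Casamino Acids, looking for the least that gives strong color with mannose and little without it. To check the nitrogen mix, I'll compare glutamine with no nitrogen, because a blank ammonium well would not tell me whether the mix works.

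For the main run, I'll grow colonies on LB agar for 48 hours and swab them into each mix to 85% transmittance. Each plate needs 0.12 mL of that suspension plus 11.88 mL of matching mix, dispensed at 100 µL per well. I'll run triplicates at 28°C, reading every quarter hour for two days.

A root compound makes my list only if its curves reliably beat the negative control. I'll tell the plant group that this shows respiration, and that growth needs its own test.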